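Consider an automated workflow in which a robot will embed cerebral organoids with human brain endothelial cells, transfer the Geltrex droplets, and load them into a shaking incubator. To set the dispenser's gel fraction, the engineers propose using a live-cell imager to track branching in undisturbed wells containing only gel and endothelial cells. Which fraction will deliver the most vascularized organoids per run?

Yield equals the fraction of droplets surviving multiplied by the fraction of survivors bearing networks. Undisturbed wells miss the first term: 60% droplets break easily during collection and shaking. They also misjudge the second: endothelial cells that barely connect alone in 80% still give surface networks with organoids. Hence the extra branching generally seen at 60% helps only if droplets last. Robotic handling could change the losses, so run about ten organoids at each concentration, counting breakages and staining for CD31. Program 80%, lowering it only if 60% survives and produces better networks on tissue.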